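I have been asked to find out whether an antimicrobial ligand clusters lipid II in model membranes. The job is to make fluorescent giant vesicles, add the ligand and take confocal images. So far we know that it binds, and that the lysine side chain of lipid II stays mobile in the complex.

Most people would attach NBD to that lysine, since it looks dispensable. But a side chain can move freely while the ligand holds the stem's backbone, and a dye there can then conceal clustering altogether. Lacking membrane evidence that the whole stem is free, I will label the far end of the undecaprenyl tail and compare treated with untreated vesicles. Support for this choice is limited, and tail labels could interfere too, so I will check assembly by atomic force microscopy on bilayers with and without 1 mol% unlabelled lipid II.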